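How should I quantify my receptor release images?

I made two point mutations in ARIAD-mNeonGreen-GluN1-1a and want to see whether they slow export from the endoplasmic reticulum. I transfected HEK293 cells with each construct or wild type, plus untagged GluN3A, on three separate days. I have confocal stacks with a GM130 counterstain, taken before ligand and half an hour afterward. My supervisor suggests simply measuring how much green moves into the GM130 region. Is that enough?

Draw a mask from GM130 and, for every cell, divide the average background-subtracted green intensity inside it by the average over the rest of that cell. Then ask whether the before-and-after increase is smaller for your mutants than for wild type. Use one thresholding rule throughout, and treat your three transfection days as the independent replicates.

I would answer differently if you had cotransfected GluN2A. In HEK293 cells, that pairing tends to give a flat Golgi trace even though it is on the surface an hour after release. You would then have to compare mutants by staining unpermeabilized cells at 60 minutes.

You used GluN3A, though, and those receptors do concentrate in the Golgi at the half-hour mark. Your supervisor's suggestion fits, and you can use the stacks you already have.

Experience with these assays isn't uniform across labs, so process wild type first and make sure its ratio goes up. Once it does, you can report a reproducibly weaker increase as reduced Golgi arrival, which is what slower export would produce.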